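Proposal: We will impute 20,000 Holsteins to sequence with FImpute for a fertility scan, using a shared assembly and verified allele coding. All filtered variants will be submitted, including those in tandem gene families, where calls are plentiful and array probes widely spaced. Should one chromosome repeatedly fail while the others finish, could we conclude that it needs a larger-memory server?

Review: Mismatched inputs would ordinarily be suspected, but your assembly and allele coding already agree. I would look at the places where a handful of observations must account for a mass of unknowns. An inference can become unmanageable in one such spot, and when a job succeeds or fails as a unit, that local difficulty looks like a problem of overall size.

Your tandem families fit this description, probably offering too few markers to resolve their haplotypes. You could buy the server and still lose the chromosome.

In cattle, as in sheep, a few variant-dense, marker-sparse megabases can abort an entire FImpute chromosome. Please screen beforehand, setting both counts for each 1-Mb window against the chromosome median. No cutoff is validated, and sheep coordinates don't apply. After an abort, take the most extreme block out of reference, targets and map, renumber and rerun before blaming memory. Report it as untested. Flag the remaining blocks, and distrust fertility signals wherever cross-validated correlation falls below about 0.7.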